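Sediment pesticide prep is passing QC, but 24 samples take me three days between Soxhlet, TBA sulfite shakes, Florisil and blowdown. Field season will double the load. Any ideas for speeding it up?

I'd replace the Soxhlet first. Pressurized liquid extraction takes about 20 to 30 minutes per sample and can run 24 unattended overnight. A usual starting point is 10 g of sediment mixed with diatomaceous earth, 1:1 hexane/acetone, 100 °C, 1500 psi and two five-minute static cycles. Microwave extraction is as good if you can borrow a system, and handles a whole rack in about an hour. With no equipment budget, use three rounds of sonication, though aged residues may extract less completely.

Replace the TBA shakes with 10 to 40 mesh copper granules, which eliminates the phase separations. Activate them with concentrated HCl and rinse three times each with ultrapure water, methanol and dichloromethane. Add half a teaspoon at a time until fresh copper stays bright, refrigerate overnight and top up if it darkens. Unlike fine powder, granules largely spare heptachlor and organophosphates such as malathion in solvent. Real extracts may differ, so check sulfur removal and spike recoveries, including DDT, with automated GPC as the fallback.

Move Florisil to 1 g cartridges on a 24-port manifold, eluting with about 10 mL of 9:1 hexane/acetone, and concentrate in a parallel evaporator at 35 to 40 °C. Exchange into hexane before loading, or leftover acetone will carry interferences through. Together, these changes should bring a batch down to roughly a day and a half.

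Before the season, compare old and new methods on a reference material and several contaminated sediments, since fresh spikes flatter weaker extractions. If your method is locked, overlap batches so one extracts overnight while you clean up the previous one.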